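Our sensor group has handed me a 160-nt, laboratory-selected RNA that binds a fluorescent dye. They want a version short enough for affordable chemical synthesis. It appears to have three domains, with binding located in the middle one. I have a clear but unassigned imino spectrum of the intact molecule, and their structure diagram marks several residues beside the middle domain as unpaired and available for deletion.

I cannot assume those residues are spare, because one apparently unpaired nucleotide might stabilise a distant hairpin. I'll shorten both sides in 10-nt increments, looking for new or missing imino signals relative to the intact RNA. Then I'll mix the endpoints, including lengths below any that misfold, since removing a mispaired remnant can bring the fold back. Wherever extra signals give way to missing ones, I'll test every intervening length with one end fixed. My smallest candidate with a complete core spectrum and nothing new then needs a NOESY comparison and a dye-binding assay.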